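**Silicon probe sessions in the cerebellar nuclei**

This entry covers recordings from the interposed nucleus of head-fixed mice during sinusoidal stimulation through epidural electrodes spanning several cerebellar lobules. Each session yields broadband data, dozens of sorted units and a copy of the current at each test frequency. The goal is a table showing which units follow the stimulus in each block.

1. Remove a moving cycle-averaged artifact template before sorting, and compare waveforms across phases. Residual harmonics and missed spikes can create false peaks.
2. View every unit's phase histogram in every block. Nuclear cells pool Purkinje inputs that may be excited on opposite half-cycles. How often this yields two peaks in awake mice is uncertain.
3. **Always score the phases θ twice**, as PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Opposite peaks cancel in the ordinary phase-locking value but add after doubling.
4. Enter a unit as responsive when the larger score exceeds 4.2/√N for N spikes. This cutoff is conservative, so vary it, allowing for multiple frequencies.
5. Rescore with false periods unrelated to the stimulus or its harmonics, because bursting can inflate chance values.
6. Mark responders as bimodal only if PLV2 exceeds PLV1, since one narrow peak raises both.
7. Save both tuning curves, as their scales differ, and the bimodal fraction.
8. Divide each peak's unwrapped phase slope, in radians per hertz, by 2π. A neural response should show a plausible delay.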